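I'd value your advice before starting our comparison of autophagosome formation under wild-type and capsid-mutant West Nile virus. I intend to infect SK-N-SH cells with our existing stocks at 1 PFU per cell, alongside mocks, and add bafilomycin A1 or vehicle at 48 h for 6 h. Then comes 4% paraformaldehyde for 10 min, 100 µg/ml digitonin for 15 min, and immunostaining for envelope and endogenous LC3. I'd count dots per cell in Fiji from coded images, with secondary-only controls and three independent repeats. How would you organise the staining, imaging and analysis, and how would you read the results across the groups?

LC3 is lipidated onto forming autophagosomes, which appear as dots until lysosomes clear them. Bafilomycin blocks that clearance, so the extra dots gained over six hours estimate formation.

Could the dots be LC3 aggregates instead? That is mainly a problem with overexpressed, tagged LC3, and you're staining the endogenous protein. Any aggregates already present at 48 hours would also appear in both vehicle and bafilomycin wells and largely subtract out, so I'd go ahead as planned.

Stain all six conditions together in each repeat, using primaries from different species, well-separated fluorophores and a nuclear stain. Set the background with your secondary-only controls, choose fields without viewing LC3, and collect confocal stacks at fixed, unsaturated settings. In Fiji, apply one threshold and size range to the coded images, aiming for roughly 50 to 100 cells per condition per repeat. Score envelope-positive cells separately from their negative neighbours, since infection rates may differ. Use the three repeat means for statistics, testing the interaction between virus and bafilomycin.

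Then compare each group's bafilomycin-minus-vehicle increase. A larger increase than mock means more formation and turnover, while few dots and a smaller increase mean suppressed formation. Many dots in vehicle with little further rise point to blocked clearance. If mutant-infected cells consistently gain more dots than wild-type-infected cells, that supports wild-type capsid restraining autophagosome formation, and the reverse supports it promoting formation.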